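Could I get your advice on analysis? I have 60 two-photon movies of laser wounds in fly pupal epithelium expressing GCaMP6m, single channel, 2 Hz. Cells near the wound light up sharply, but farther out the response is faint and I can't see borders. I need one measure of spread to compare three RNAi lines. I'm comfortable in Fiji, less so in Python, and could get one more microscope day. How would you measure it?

Use the maximum radius reached by the calcium signal, measured from ΔF/F in concentric rings around the wound. It needs no cell borders, and averaging around each ring pulls the faint outer response out of the noise. You can do it all with Fiji and a spreadsheet.

1. Blind the filenames, convert to 32-bit and subtract the detector's dark offset. Correct drift only if it's visible.
2. Mark the wound centre, and exclude the hole, bright debris and anything outside the epithelium.
3. Build rings 5 µm wide in the ROI Manager and use Multi Measure to get each ring's mean over time. A short macro will repeat this for all 60 movies.
4. Calculate ΔF/F for each ring against its own pre-wound mean, ideally from ten seconds or more. Averaging before dividing stops dim pixels from dominating. Smooth over three frames.
5. Choose one threshold for every movie, about three times the typical baseline standard deviation, and require three consecutive frames above it. Separate thresholds would make noisier movies appear to spread less.
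6. Record the outermost responding ring that connects back to the wound through other responding rings. Use a fixed time window, long enough to include maximum spread in controls.

Overlay that radius on a few movies as a sanity check, and confirm that the ranking of lines survives a somewhat higher or lower threshold. If signals reach the field edge, those radii are only lower bounds, so use radius at a fixed earlier time for everything. If spread is very lopsided, use thresholded area on blurred ΔF/F images instead.

Compare each line with its control, treating the pupa as your n and including wound radius as a covariate, since bigger wounds tend to signal farther.

Analyse about ten movies before booking the microscope day. Spend it on whatever proves missing, most likely matched driver controls, a wider field or unwounded movies to check your false positive rate. While there, wound a few pupae lacking GCaMP at identical settings, since damaged tissue can brighten faintly under two-photon without any indicator. That may not happen in flies, but check that your outer rings clearly exceed these controls in raw ΔF, as dim baselines inflate ratios.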